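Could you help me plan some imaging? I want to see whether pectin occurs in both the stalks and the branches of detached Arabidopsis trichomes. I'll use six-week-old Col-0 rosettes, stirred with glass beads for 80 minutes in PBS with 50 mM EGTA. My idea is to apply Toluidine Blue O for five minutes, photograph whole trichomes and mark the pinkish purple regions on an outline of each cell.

Extend the Toluidine Blue O incubation to about an hour before mapping anything. At five minutes, most stirred trichomes look clear or barely tinted, so you could mark pectin-containing regions as empty. That short stain colors most vortexed trichomes, and an hour brings up pinkish purple in both kinds, although nobody should mistake this visual pattern for a measured rate.

Also photograph a separate aliquot in Ruthenium Red, which colors trichomes evenly after either treatment. Use it to confirm that pectin is present, remembering that a partly depleted wall might still look red.

Why would stirring delay the color? The cause is unknown. Vortexing may injure the wall and let dye in sooner, or break pectin into more stainable material. Alternatively, the longer soak in EGTA may remove or alter some easily reached pectin. The eventual color does argue against the pectin having all washed out.

Draw your maps from the hour-long stain, and don't mark a pale stalk or branch as lacking pectin if that region is red in the companion aliquot.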